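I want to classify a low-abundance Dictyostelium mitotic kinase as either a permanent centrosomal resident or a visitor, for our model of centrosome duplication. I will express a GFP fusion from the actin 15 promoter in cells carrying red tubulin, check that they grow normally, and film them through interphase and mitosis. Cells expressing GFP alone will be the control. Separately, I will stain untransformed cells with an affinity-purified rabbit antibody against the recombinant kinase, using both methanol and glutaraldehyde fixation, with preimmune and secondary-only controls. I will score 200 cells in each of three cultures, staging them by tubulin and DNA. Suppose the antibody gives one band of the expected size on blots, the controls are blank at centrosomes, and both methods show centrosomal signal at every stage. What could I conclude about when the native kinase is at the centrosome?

A visitor could look like a resident in the films simply because there is too much of it. The actin 15 promoter is strong and does not follow this kinase's own regulation, so excess fusion protein could occupy the centrosome at stages when the scarce native protein is absent. Normal growth argues against toxicity, and GFP alone shows that the tag does not go there by itself, but neither addresses abundance. The claim about native timing therefore falls to the antibody.

Several problems with the staining are unlikely. Two chemically different fixatives would hardly create the same artefact, and 600 staged cells should cover the cycle reasonably, although brief mitotic stages will be thinly sampled. The secondary-only control excludes the detection reagent. Rabbits sometimes carry antibodies against centrosomes before immunization, and the blank preimmune serum argues against that here.

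But is the stained molecule my kinase? Antibodies raised by immunization could also recognize a related kinase or another centrosomal protein, and they would be absent from preimmune serum yet survive affinity purification. One band shows selectivity among denatured proteins in a whole-cell extract. A protein concentrated in one tiny organelle can be invisible on that blot and still give a bright dot, under either fixation. None of my controls removes the kinase and asks whether the dot goes with it.

If the kinase really visits only in mitosis, overexpression could supply the interphase signal in the films while cross-reaction supplies it in fixed cells. That takes two faults, so the agreement does count for something, but both are plausible for a scarce protein. They would lead me to build a permanent component into the duplication model where timed recruitment might be the trigger.

I would conclude that the kinase can associate with centrosomes and that continuous presence is plausible but unproven. Before classifying it, I will tag the endogenous gene, confirm that those cells divide normally, and follow the signal through the cycle at native expression.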